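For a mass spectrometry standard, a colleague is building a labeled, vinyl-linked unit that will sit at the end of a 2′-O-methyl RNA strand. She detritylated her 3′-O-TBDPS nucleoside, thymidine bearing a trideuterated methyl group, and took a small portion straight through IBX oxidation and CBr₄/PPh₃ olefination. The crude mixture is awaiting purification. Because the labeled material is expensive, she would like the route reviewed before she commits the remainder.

Her route is sound and needs no additional step. There is a known difficulty with this sequence when the nucleoside being oxidized is 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine. Those compounds can give mainly an unproductive polar material, and they should be benzoylated on N3 before detritylation. The tentative explanation is that the 2′-substituent shapes the sugar so that uracil can react with the aldehyde.

The compound in her flask, however, is thymidine, which undergoes both reactions without base protection. Deuterium on the methyl group does not alter that, and the 2′-O-methyl residues enter only during later strand assembly. Benzoylation would spend labeled material on an unnecessary operation.

She should finish the trial portion, confirm its identity, and then process the remainder in the ordinary way:

1. Combine the alcohol with IBX (2.5 equivalents) in acetonitrile. Put a shield in place and heat in a bath at 85 °C for two hours.
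2. Cool the suspension well, filter off the solids, and coevaporate the filtrate with dry acetonitrile. Carry the aldehyde forward without purification.
3. Prepare the olefinating reagent from CBr₄ (2 equivalents) and PPh₃ (4 equivalents), allowing half an hour in dichloromethane at 0 °C.
4. Introduce the aldehyde drop by drop, and continue stirring at room temperature for two hours.
5. Carry out an aqueous workup, remove phosphine oxide by precipitation from cold ether, and purify on a column eluted with hexane and ethyl acetate.
6. Look for the new vinyl doublet in the proton spectrum and the 1:2:1 pattern of two bromines in the mass spectrum. The cluster should lie three mass units above that of the unlabeled compound.

The imide NH signal should still be present in her product. She can use the isolated yield of her trial portion to decide how much labeled alcohol the main batch requires.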